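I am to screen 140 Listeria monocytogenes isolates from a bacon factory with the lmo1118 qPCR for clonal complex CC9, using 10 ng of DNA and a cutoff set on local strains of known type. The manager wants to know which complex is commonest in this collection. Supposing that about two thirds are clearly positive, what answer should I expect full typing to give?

False positives are the obvious worry, but these would be clear calls against a locally set cutoff.

What catches my eye is that I am counting a whole group by one feature. Members without that feature go uncounted, so the total runs low. Microscopists meet this when the membrane dye DiI fills very thin cell protrusions poorly, possibly because it favours some membranes, and they score too few.

It could well happen here. Near-identical CC9 isolates can differ in whether they carry lmo1118, so anyone tracing a strain has to keep negatives until they are assigned to another complex or sequenced.

To mislead me, though, the missed isolates would have to change the ranking. Each would move from the negative third into a group that already holds a majority. Even if all the negatives belonged to one rival complex, it would be only half as large.

I should expect full typing to put CC9 first. I will run the single assay as planned and, given that result, report CC9 as the commonest complex without further tests on the negatives.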